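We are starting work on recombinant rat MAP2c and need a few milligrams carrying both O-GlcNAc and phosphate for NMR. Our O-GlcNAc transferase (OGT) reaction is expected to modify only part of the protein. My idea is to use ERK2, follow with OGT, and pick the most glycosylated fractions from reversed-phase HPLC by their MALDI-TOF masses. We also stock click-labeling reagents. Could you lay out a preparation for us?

Test the final separation before committing your batch. With full-length S262A tau in vitro, C8 enriches glycosylated protein while it is unphosphorylated but, on limited evidence, gives no enrichment visible by MALDI-TOF after phosphorylation. Heavy ERK2 treatment raises tau glycosylation about 1.4-fold, so your order has its attractions. Neither effect is established for MAP2c, and the tau conditions below are only starting points.

1. Phosphorylate a small portion at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C. Leave another portion unphosphorylated.

2. Glycosylate both identically. For tau, the conditions are 0.83 mM protein, 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days.

3. Check that your protein stays soluble at 75°C, then heat and centrifuge. Fractionate each sample on C8, starting with 21.5–41% acetonitrile in 0.1% TFA over 25 minutes.

4. Compare sugar per protein across each peak by click labeling, which works without resolving masses. Enrichment means that some fractions are clearly richer than others.

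If only the unphosphorylated sample enriches, glycosylate the main batch first and pool its best fractions. Lyophilize, desalt, reglycosylate and refractionate the poor ones. Budget generously, since two rounds with tau leave about a third of the protein. Then phosphorylate the pool, heat, centrifuge, desalt and lyophilize.

If both samples enrich, pick the order with the better yield and site pattern. If neither does, try another separation or protein ligation.

Whichever route you take, compare phosphate counts, at 80 Da each, and NMR site occupancies with an unglycosylated control, allowing 203 Da per GlcNAc. Similar totals can conceal a local change. In tau, sugar reduces phosphorylation of one nearby site by brain extract, although near-saturating ERK2 fills that site regardless.

Run the two-sample pilot now, and hold the main batch until you have the click results.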